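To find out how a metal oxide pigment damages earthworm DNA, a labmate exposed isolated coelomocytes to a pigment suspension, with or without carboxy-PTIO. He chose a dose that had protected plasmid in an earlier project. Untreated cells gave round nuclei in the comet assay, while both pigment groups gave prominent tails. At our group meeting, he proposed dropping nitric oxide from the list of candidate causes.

Dropping it is premature, because the scavenger may have replaced the pigment's damage with its own. Despite protecting plasmid, carboxy-PTIO can cause about 60% comet damage in otherwise untreated lymphocytes. Findings elsewhere are mixed, including apparent protection, so coelomocytes need their own test.

He should repeat the identical incubation without pigment, comparing scavenger, solvent, buffer and a positive control. If the scavenger exceeds buffer beyond replicate variation, he should find a harmless dose that still protects plasmid, or switch compounds. Only from a normal baseline does matching the pigment-only response mean no protection.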